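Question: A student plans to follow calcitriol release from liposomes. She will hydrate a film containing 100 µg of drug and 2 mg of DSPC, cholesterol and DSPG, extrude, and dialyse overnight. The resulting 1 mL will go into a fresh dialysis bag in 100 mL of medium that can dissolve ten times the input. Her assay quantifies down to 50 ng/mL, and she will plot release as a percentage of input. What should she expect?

Model answer: Saturation of the medium is the obvious concern, but its tenfold spare capacity rules that out. The weakness lies in the denominator, which is fixed before a washing step. Material that never lodges in a carrier is gone before the clock starts, and an exhausted carrier looks just like one that refuses to let go.

She should therefore expect almost no signal in the medium, and may mistake this for excellent sustained retention.

In fact, only about 2% of calcitriol stays with cholesterol-containing DSPC liposomes through extrusion and dialysis, probably because the saturated bilayer is too compact to house it. She will start with about 2 µg. Even complete release would give only 20 ng/mL, below her limit.

Reversing the charge won't help, but using unsaturated DOPC raises retention to about 60%, with little effect on size or zeta potential. Complete release would then give about 600 ng/mL. She should switch to DOPC, determine the dialysed liposomes' content by reversed-phase chromatography, and express release as a percentage of that amount.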